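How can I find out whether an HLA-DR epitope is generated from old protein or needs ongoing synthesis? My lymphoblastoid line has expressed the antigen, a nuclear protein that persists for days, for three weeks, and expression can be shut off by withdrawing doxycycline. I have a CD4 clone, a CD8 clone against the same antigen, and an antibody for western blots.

Best answer: You need to see new arrivals against a background of earlier ones. Wherever a product lingers, its presence after the supply stops can't show that any more is being made. If you simply withdraw doxycycline, surviving surface complexes could keep the CD4 clone responding, and you might mistake that for processing of old protein. Turning expression on instead brings a lag of days.

So clear the display and see what returns. This is possible for class II as well as class I: citrate/phosphate at pH 3.1, for 20 minutes on ice, can remove both sets of epitopes and leave these cells capable of presenting.

Strip one batch at shut-off and another 48 hours later. Neutralise, wash, reculture without doxycycline and fix samples over several days, checking viability and near-zero initial recognition. The first batch may briefly regain class I, probably from leftover messenger RNA and internal complexes. In the delayed batch, expect little class I recovery. Substantial CD4 recovery there, with protein still on the blot, points to old protein as the source.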